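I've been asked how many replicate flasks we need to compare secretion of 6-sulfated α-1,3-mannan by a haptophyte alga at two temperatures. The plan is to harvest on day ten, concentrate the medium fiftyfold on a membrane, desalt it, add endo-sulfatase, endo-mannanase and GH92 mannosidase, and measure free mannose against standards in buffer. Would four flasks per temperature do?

Before counting flasks, I notice that the samples will contain every large molecule the alga releases, and the standards none. Bystanders can block a detection reaction, lowering all replicates alike. In seawater dye assays, negatively charged surfactants conceal positively charged ones, probably by pairing with them, so extracts are best kept apart.

My bystanders would be other secreted polymers, perhaps fucans. Four matching zeros at each temperature could hide a real difference.

These enzymes can be completely inactive on diatom exudate until the mannan is enriched by anion exchange. For a haptophyte that is only a suspicion, so I'll pilot first, treating any crude negative as inconclusive. I'll collect salt steps from an anion exchanger, locate mannose-rich fractions by acid hydrolysis, and desalt them. Then I'll spike pure mannan into concentrate, fractions and buffer; a smaller gain than in buffer would reveal interference. Since digestion gives mostly mannose-6-sulfate, I'll add an exo-acting sulfatase before reading mannose. I'll choose the flask number from the scatter among preparations that recover their spikes.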